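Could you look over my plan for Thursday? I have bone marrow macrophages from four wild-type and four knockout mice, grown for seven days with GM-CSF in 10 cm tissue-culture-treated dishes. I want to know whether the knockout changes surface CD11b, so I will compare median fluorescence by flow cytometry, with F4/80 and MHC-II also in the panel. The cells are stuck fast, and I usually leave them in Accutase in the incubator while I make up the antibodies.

Change the harvest first. Warm Accutase can lower CD11b staining, probably by proteolysis, and your genotypes may lose unequal amounts despite identical handling.

Rinse each dish with calcium- and magnesium-free PBS, add 4 mL of room-temperature Accutase, and time ten minutes on the bench. Many cells will remain attached, but do not warm the dish or wait longer. Pipette the loose cells into cold medium with 10% serum, gently scrape the rest into cold PBS, rinse, and pool. Spin at 300 × g for ten minutes, wash, and stain, including a viability dye.

This should keep CD11b near its enzyme-free level. The evidence is limited, so check before Thursday by harvesting parallel dishes with EDTA on ice for 15 minutes and scraping. For each marker, divide the Accutase intensity by the EDTA intensity in matched live gates. If the ratio falls below one by more than replicate variation, digest for less time or use EDTA. Compare viability and subset frequencies too, since EDTA harvesting costs live cells and even unwarmed Accutase can shift F4/80 and subsets.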